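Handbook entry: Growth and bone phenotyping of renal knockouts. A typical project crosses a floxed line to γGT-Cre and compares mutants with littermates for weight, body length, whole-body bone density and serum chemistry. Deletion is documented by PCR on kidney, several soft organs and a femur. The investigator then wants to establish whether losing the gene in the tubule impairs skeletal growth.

The only bone on the panel is a limb bone, yet both skeletal readouts include the spine. These arise from different embryonic tissues, and γGT-Cre can delete in spine while leaving the femur intact.

1. Add lumbosacral spine and tail vertebrae from several mutants, because the panel must cover what you measure. Screen for germline deletion in ear, since a tail band could be regional.
2. Record tail shape from birth and radiograph even normal-looking mice, reporting defects by genotype. Congenital wedging or fusion can shorten an animal and skew projected density without renal involvement.
3. Tabulate limb, spinal and whole-body values separately. If the spine is positive, rest systemic claims on unrecombined bones and blood chemistry, since length and total density may be confounded.
4. Follow a positive result with a Cre reporter and an independent tubule driver. The evidence behind this precaution is narrow and the affected cells are unidentified, so a band alone does not establish harm.
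5. If no spine is available, name the tissues tested and state that axial deletion remains unexcluded, so readers know the limit.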